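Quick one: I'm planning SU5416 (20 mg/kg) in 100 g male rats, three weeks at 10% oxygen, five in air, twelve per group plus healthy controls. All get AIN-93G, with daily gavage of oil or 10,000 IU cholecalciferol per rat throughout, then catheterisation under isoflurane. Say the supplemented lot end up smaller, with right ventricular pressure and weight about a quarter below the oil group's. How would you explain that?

The obvious reading is that vitamin D eased the pulmonary hypertension and so reduced right ventricular hypertrophy. But could the rats simply be overdosed? AIN-93G supplies roughly 15 IU daily, so you're giving several hundred times that, initially 2.5 mg/kg, for eight weeks. Expect hypercalcaemia, poor appetite, dehydration, vascular and renal calcification, and possibly deaths. Stunted rats have lighter ventricles, and dehydrated ones under isoflurane can have lower output and pressure without healthier lung vessels. I'd cut the dose drastically, pilot it with serum calcium, phosphate and creatinine, and add pair-feeding, cardiac output and RV/(LV+septum). As planned, vitamin D toxicity is the likeliest explanation, and you couldn't claim protection.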